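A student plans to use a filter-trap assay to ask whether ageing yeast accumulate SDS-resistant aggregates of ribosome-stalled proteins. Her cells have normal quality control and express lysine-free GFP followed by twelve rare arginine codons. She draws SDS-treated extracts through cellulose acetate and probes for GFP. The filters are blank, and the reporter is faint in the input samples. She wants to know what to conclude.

The faint input is the clue, because GFP accumulates poorly without its lysines.

**1. Do blank filters show that stalled chains cannot aggregate in these cells?**

No. Removing lysines lets chains escape Ltn1 and acquire Rqc2's alanine-threonine (CAT) tails, but it does not guarantee detectable aggregates. This GFP reporter can be tailed yet show none in plain extracts.

**2. What should she build instead?**

She should use HA-tagged Protein A ZZ, which tolerates lysine removal. She replaces every lysine with arginine using yeast-preferred codons, keeps the tag and junctions lysine-free, and appends a hammerhead ribozyme and in-frame GFP without an intervening stop. Ribosomes then stall at the cleaved mRNA end.

**3. How should she validate it?**

Versions with a stop before the ribozyme should be similarly abundant with and without lysines. She should clear lysates at only 1,000 g for five minutes and look for an RQC2-dependent aggregate signal before comparing ages. The evidence is qualitative and comes from western blots, so she should check her filters against a whole-gel anti-HA blot.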